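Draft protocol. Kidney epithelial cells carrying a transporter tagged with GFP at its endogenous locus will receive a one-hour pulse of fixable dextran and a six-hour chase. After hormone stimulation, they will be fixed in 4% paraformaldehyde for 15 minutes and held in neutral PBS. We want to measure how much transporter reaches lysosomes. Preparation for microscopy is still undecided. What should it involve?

Comments. Missorting through overexpression is the obvious objection, but endogenous tagging answers it. However, a membrane lies between your final solution and the molecules that it must act on, and anything stopped on the way produces a misleading negative. Lipid transfer between cell populations can similarly vanish when a fine-pored insert separates them, possibly because the carriers cannot pass.

Here, buffer may fail to neutralize the lysosomal interior, where acid dims GFP. You would then underestimate delivery, and might invoke recycling or degradation.

Receptor-GFP in endothelial lysosomes can stay hidden despite fixation and neutral storage. Acid has not been proved responsible, and masking in your cells is only a suspicion, so test it before interpreting absence:

1. Fix duplicate dishes, including unstimulated and untagged controls.
2. Permeabilize one set with 0.25 mg/mL saponin in neutral PBS for 20 minutes at room temperature.
3. Image both sets in neutral buffer with matching settings.
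4. Compare background-subtracted GFP in dextran-positive compartments. Masking should show as a rise with saponin, in which case quantify the permeabilized set.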